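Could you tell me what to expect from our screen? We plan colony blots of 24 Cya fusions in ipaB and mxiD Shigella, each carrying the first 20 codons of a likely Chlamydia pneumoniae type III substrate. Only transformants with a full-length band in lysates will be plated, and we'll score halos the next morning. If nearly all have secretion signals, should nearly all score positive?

Poor expression would be the usual concern, but your lysate check covers that.

Your forecast, though, equates having a property with showing it in one format. Any screen that reveals only some true cases returns a count below the real one, however good the candidates. Halos are such a screen: some expressed fusions give none yet are secreted in broth, and nobody knows why. With a list like yours, plates could miss roughly a third of the detectable signals, and you would discard good candidates.

Accept halos confined to ipaB, and retest every other fusion in exponential liquid cultures of both strains. Immunoblot pellets beside supernatants concentrated about 25-fold, confirming that cAMP receptor protein stays inside and that ipaB releases IpaD. Then weigh each supernatant band against that fusion's expression, with known secreted and non-secreted fusions alongside. A trace from a very abundant fusion doesn't count. Require a clear share released by ipaB and not by mxiD.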